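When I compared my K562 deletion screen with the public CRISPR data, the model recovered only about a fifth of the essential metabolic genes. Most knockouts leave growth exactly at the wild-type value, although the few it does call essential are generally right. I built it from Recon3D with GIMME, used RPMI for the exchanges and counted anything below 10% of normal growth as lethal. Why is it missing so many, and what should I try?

Most likely the model has backup routes that K562 doesn't use. GIMME is permissive, and unchanged growth means a knockout is either bypassed at no cost or irrelevant to biomass. Moving the 10% cutoff won't recover those genes.

To sort the misses quickly, block all reactions associated with each gene, ignoring the gene rules. If growth now fails, the first cause below applies. If it survives, compare parsimonious fluxes before and after: rerouting suggests the second or third, and a pathway unused in both suggests the second or fourth.

1. Unexpressed isozymes are rescuing knockouts. GIMME selects reactions but can leave silent genes in their OR rules. Set genes below about 1 TPM in K562 to false, check that the model still grows, and make sure complex subunits are joined by AND.

2. Nutrients are entering from outside RPMI. Setting exchanges leaves Recon3D's sinks open. Close their supply direction and any unlisted uptakes, add back justified serum components such as fatty acids, and use realistic uptake rates. If growth vanishes, test the phospholipids: version 3.01 cannot make their generic acyl groups and relies on a triglyceride sink. Keep it shut, add a cytosolic reaction pooling one each of stearoyl-, palmitoyl-, oleoyl- and octadecadienoyl-CoA into 4 Rtotal-CoA (an assumed ratio), and make that interconvertible with Rtotal2-CoA and Rtotal3-CoA. Check that each donor can be made. Do this before extraction, then rebuild.

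3. Too many alternative pathways survived. Try a stricter expression threshold and remove implausible bypasses. Also confirm that the model cannot make ATP with all inputs closed, since free ATP hides respiratory genes.

4. Biomass asks for too little. Add small requirements for missing cofactors such as CoA, NAD, FAD, haem and ubiquinone, checking that each can be made. Do this before extraction too, so their pathways are retained.

Rescore after each change using precision and recall, keeping some genes aside to avoid tuning to the screen. Report tRNA synthetases and similar genes separately, because their essential function usually isn't represented.

If recall stays poor, try ftINIT with Human-GEM and its essential metabolic tasks. Even good models miss many CRISPR hits, partly because screens also detect slow growth, so test looser cutoffs such as 50% and 90% once partial defects appear.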